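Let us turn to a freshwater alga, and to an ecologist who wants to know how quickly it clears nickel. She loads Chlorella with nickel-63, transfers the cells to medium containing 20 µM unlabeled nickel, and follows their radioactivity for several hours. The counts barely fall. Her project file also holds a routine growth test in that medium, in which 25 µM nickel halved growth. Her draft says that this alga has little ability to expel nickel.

Notice how close twenty is to twenty-five. Her chase nearly matches the concentration that halves growth. Incoming nickel may inhibit the cells or dilute their tracer, so counts could linger even while export continues. Adding more could slow label loss further. She should test several doses, starting near 2.5 µM with the tracer far below that, and measure total cellular nickel by ICP-MS before and after each. Slower loss with soaring nickel means overload and calls for a lower dose. This reasoning rests on limited bacterial zinc evidence, so she needs that check.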